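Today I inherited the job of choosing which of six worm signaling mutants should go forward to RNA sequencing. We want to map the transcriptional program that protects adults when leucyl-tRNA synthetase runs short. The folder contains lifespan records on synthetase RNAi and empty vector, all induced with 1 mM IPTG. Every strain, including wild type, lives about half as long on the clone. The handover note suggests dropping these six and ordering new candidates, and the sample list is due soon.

I need to find a gentler induction before I discard any candidate. With wild-type lifespan halved, the damage may exceed anything a protective pathway could offset. Strains lacking that pathway would then look ordinary, and I would throw away the very ones we should sequence.

I'll try wild type at 0.1, 0.25 and 1 mM IPTG, fixing induction time and bacterial density and feeding from late L4. I'll match the plates to the cultures, because our 1 mM plates could undo the reduction. I want roughly 15–20% shorter life. That guide rests on few doses and other clones, so my pilot has to decide the concentration.

Then I'll retest all six beside wild type, ideally at two doses, with equally induced vector controls. I'll rank them by 1 − (mean lifespan on RNAi / mean lifespan on vector), run log-rank tests against treated wild type, and check for comparable knockdown by qRT-PCR.

Mutants that reproducibly lose more will go to sequencing, at the dose that exposed their weakness. The sample list must wait.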